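Benchmarking lung cells grown from stem cells is meant to show how closely they resemble the real thing. I see that giving both the same supporting fibroblasts defeats this purpose, because the primary cells need them while the derived cells lose their characteristic markers.

My other reading concerned recorded and simulated brain cells that track position. Which shows the clearer ring-like activity structure depends on whether peak or random moments are sampled, probably because peaks are informative in recordings but noise in plain simulations. In each case, one rule for everybody favours somebody.

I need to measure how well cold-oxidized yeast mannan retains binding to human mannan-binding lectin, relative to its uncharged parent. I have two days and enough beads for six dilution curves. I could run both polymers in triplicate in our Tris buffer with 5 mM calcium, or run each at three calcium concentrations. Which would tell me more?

My pair is as mismatched as theirs, and repeating a lopsided comparison only makes the wrong gap more precise. The oxidized polymer is in the derived cells' position, with calcium as the fibroblasts or sampling rule, so triplicates would underestimate what it retains.

The three concentrations win. Even in enormous excess over the carboxylates, 5 mM calcium sells this derivative short, whereas 30 mM and above wins back part of its signal. The reason remains open. I shouldn't expect the ranking to flip as it does for the neurons, because recovery is incomplete and the parent's signal holds steady.

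I'll use 5, 30 and 100 mM, unchanged from capture to detection, and calculate how much more oxidized polymer is needed to match an unsaturated native signal. I'll quote that factor where it flattens, alongside the full series, or report that no plateau was reached if it is still falling.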